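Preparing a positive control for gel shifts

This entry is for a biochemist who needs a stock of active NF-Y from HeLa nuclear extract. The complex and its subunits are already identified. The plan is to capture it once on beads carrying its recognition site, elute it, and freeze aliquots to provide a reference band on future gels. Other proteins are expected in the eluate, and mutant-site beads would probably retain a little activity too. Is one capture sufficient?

One capture is sufficient. Background and binding to mutant beads matter when an unknown factor must be picked from a protein list, where subtracting the control can erase it. In that setting, it is reasonable to try passing each supernatant over fresh beads of the opposite type. Here the identity is known, and only recovered activity matters.

1. Add poly(dI-dC) to the extract in binding buffer, because it occupies many nonspecific DNA-binding proteins.
2. Incubate with recognition-site beads in the cold to capture the complex. Omit mutant beads, as there is no list to subtract.
3. Save the supernatant, so that uncaptured activity is not lost.
4. Wash gently and elute with high salt. Harsh washing would sacrifice yield for purity that you do not need.
5. Dialyze into storage buffer, because excess salt interferes with the binding assay.
6. Titrate the eluate in a gel shift, including unlabeled specific and mutant competitors, to find a working amount and check the band's specificity.

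Once the eluate gives a clear, specific band, freeze it in single-use aliquots and adopt it as the positive control.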